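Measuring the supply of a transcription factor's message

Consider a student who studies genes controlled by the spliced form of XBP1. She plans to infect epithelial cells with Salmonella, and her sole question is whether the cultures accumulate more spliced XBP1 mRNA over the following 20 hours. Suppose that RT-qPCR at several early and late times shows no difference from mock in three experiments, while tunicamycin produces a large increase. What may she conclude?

She may conclude that infection caused no detectable increase in spliced XBP1 mRNA at the times sampled.

Whether an assay is sufficient depends on the claim it must support. Flat splicing becomes misleading when it is used to declare IRE1 inactive, because in Salmonella-infected epithelial cells the sensor can be phosphorylated and signal to JNK without raising XBP1 output. That observation is not consistent from one laboratory to another, and an investigator asking about IRE1 should check it locally by measuring phosphorylation from the first hour.

The student, however, is asking about the spliced message itself, which her assay measures directly. Whatever a phospho-IRE1 blot showed, the amount of that message would be the same. Her tunicamycin control establishes that the cells can make the product and that the primers can detect an increase.

The ordinary analysis therefore applies. She should normalise spliced XBP1 to stable reference transcripts, compare each infected sample with its time-matched mock, and show the variation among experiments. She should then report that spliced XBP1 did not detectably rise.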